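Read hastily, a rise in the gene phnJ in seawater DNA means that more microbes can break down phosphonates. Yet a partner gene, equally necessary for that job, can be far scarcer and show the opposite trend. Short fragments of genes with other functions probably match phnJ, even when the references are carefully curated.

A label that is reliable within a reference collection can gather strangers in the wild.

**Exercise**

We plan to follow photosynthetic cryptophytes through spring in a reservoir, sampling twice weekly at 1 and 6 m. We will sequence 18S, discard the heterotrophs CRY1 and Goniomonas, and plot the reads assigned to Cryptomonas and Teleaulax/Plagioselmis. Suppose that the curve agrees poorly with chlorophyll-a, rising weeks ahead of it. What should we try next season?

**Solution**

A database match is standing in for an ability, so anything else that earns the match gets counted. The genus assignment corresponds to phnJ, and photosynthesis to phosphonate breakdown. The likely strangers are cryptophytes without visible chloroplasts, which would make the bloom seem early. Gene copy number and changes in other taxa could also contribute.

The remedy differs, however. Pathway counts can be checked against partner genes, but 18S data contain no such partner, and photosystem genes would need their own validation.

Discarding CRY1 and Goniomonas does not leave a photosynthetic curve. On limited evidence, other aplastidic cells can be abundant and are apparently classified with photosynthetic genera. Next season, build the curve from cells. Preserve an aliquot of every sample in Lugol's solution, and count and measure chloroplast-bearing cryptophytes in settling chambers. Fix and filter another, label it by CARD-FISH with a general cryptophyte probe, and score each labelled cell for chloroplast autofluorescence. Plot plastidic cells per millilitre at each depth, with aplastidic cells and reads as separate series.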